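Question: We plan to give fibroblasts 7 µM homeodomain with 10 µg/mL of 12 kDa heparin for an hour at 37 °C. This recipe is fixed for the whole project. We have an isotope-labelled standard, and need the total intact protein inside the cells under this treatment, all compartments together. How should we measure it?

Best answer: You have a many-site binder outnumbered by its partner, an arrangement that can build particles which cells take up readily. With long heparin, uptake can climb severalfold, probably by endocytosis, although excess heparin inhibits it. That misleads people who read the change as a test of heparan sulfate dependence or as cytosolic delivery, and it is why competition tests need a dose series.

You want only the total from one fixed recipe. Aggregates may well contribute, but whatever they carry in belongs in that total.

Dose as planned, strip surface protein with trypsin, stop the trypsin and wash. Count the cells, lyse them with a known amount of standard, and report whole-cell uptake by mass spectrometry.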